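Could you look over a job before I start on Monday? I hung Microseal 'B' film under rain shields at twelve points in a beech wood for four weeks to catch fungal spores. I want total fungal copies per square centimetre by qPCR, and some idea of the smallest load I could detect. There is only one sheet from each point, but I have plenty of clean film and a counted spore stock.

A rushed extraction could tell you that a wood full of fungi has no spores. Lifting the catch with acetone or ethanol and extracting what remains after evaporation can cost the whole signal. Put the film in with the beads instead, as your brand tolerates this.

1. Cut several 3 × 1 cm pieces per sheet, and fold each so that just the edges stick.
2. Give each a PowerSoil Pro bead tube and 800 µL of lysis buffer.
3. Run three 45-second cycles at 4.5 m/s, pausing for 15 seconds between them. Cool on ice, then repeat the run and cooling.
4. Complete the kit, eluting in about 36 µL.

From your standard curve's slope m and intercept b, copies per piece equal 10^((Cq − b)/m) × elution volume / template volume. Divide by 3 cm².

No firm detection limit is established, so dry tenfold spore dilutions onto film overnight and extract replicates alongside blanks and film-free aliquots. Expect similar yields with and without film. Your limit is the lowest load that amplifies consistently.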